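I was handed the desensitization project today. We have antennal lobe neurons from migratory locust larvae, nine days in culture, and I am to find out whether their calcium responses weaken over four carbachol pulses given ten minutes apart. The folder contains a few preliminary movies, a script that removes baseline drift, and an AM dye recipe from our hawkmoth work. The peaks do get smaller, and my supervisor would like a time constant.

What catches my eye is a hawkmoth recipe being used on locust cells. In culture, these neurons quickly stow several common AM dyes in compartments and eject them. That alone could shrink successive peaks, and my time constant would describe dye loss. The drift script cannot put the signal back.

I will try Cal-520 AM first. That means washing for 10 minutes in L15 plus 10 mM HEPES at pH 7.3, then loading at 8 µM for 90 minutes at 30 °C. The evidence on failing dyes is thin, so sister dishes will get the old recipe. I will look for puncta and for fading in fields I have kept dark.

For each dye, some dishes will get 5 µM calcimycin at the outset and others at the time of the final pulse. Receptor desensitization cannot explain a weaker late ionophore response, so that would send me back to the loading or session length. If calcimycin responses hold up while carbachol peaks still fall, I can take desensitization seriously and fit the decline.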